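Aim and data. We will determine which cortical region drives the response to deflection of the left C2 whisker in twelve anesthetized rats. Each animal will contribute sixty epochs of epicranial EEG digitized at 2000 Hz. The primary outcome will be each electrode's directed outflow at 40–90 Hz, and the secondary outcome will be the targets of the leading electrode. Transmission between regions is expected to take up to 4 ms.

Analysis. A General Linear Kalman Filter will be fitted to every epoch separately at the full rate, with eight lags and both adaptation constants at 0.02. Squared partial directed coherence will be computed per epoch and then averaged. We will avoid fitting epochs jointly because, at this rate and with typical constants, doing so leaves the driver indistinguishable from the second-ranked region, even with excellent model fit. Separate fits time peaks less accurately, so latencies will be checked against established physiology. Both outcomes will be taken from the epoch averages.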